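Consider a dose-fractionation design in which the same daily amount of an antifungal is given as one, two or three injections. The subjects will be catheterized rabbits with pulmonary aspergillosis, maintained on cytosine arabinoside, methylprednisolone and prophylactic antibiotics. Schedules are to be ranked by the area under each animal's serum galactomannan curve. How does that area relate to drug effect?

Write the index as I(t) = B + F(t), background plus fungal contribution. Its area tracks infection when B is negligible. Yet some such rabbits, anecdotally up to about a third, exceed 3 before inoculation and remain flat. Then I(t) ≈ B, and the area is roughly B times duration, whatever the schedule. Subtracting B gives zero, mimicking complete suppression. If discovered late, these animals therefore contribute only pharmacokinetics.

Because B, probably a false signal, has no identified source, measure it on arrival and after preparation. Inoculate only after reading a negative result.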